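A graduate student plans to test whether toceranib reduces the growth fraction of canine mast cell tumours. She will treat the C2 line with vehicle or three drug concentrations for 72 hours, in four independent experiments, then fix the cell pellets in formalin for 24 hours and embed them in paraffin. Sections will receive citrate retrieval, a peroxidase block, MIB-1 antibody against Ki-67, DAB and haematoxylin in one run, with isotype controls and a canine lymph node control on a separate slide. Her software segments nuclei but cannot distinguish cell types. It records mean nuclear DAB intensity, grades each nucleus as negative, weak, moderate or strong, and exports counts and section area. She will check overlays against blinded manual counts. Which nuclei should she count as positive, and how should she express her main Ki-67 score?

The growth fraction is the proportion of cells that are in the cell cycle, so the score needs a yes or no decision for each nucleus. Ki-67 abundance varies through the cycle, tending to be low in G1 and high around mitosis. A weakly stained nucleus can therefore belong to a cycling cell. Counting only moderate and strong nuclei would risk mistaking a shift towards G1 for an exit from the cycle, while an intensity-weighted H-score would mix the number of positive cells with the amount of antigen in each.

The software's inability to distinguish cell types would matter in a tumour biopsy, where lymphocytes, eosinophils and stromal cells enter the count. Here the pellet contains only C2 cells, and the lymph node is on a separate slide, so every intact nucleus belongs in the denominator. Counts per area are used for mast cell tumours in diagnostic work, but in a pellet they would depend on cell size and packing, both of which the drug could change. The exported area is therefore unnecessary for this score.

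Could weak staining simply be background? The peroxidase block and isotype controls address that, while the lymph node confirms that MIB-1 is working on canine material. Uniform fixation and a single staining run make technical differences between treatments unlikely. Averaging DAB across a nucleus could hide small nucleolar spots, and fragments of dying cells could be segmented as nuclei, but her blinded manual comparison is the right check for both. Some Ki-67 may linger in recently arrested cells, although 72 hours gives it considerable time to decline.

We can be confident that the usual scoring method suits this experiment, and she should go ahead. She should count weak, moderate and strong nuclei as positive, using one threshold above background for all sections. Her main score should be the Ki-67 labelling index, calculated as positive nuclei divided by all counted nuclei, multiplied by 100. Each pellet gives one percentage, and she should compare the drug concentrations with vehicle across the four independent experiments.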